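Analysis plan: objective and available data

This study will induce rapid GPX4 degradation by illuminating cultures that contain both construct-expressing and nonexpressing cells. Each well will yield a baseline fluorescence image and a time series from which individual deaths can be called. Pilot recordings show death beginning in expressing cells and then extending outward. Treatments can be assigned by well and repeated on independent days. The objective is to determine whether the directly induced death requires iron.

A quick deferoxamine test could wrongly classify this death as iron-independent, or as partly rescued if all cells were pooled. That poorly permeable chelator can prevent spread yet leave triggered cells unprotected, despite hours of preincubation.

The primary comparison will therefore be membrane-permeable 2,2′-bipyridyl at 100 µM versus 0.1% DMSO, both present before and throughout imaging. The endpoint will be the area under the percent-death curve for expressing cells, identified at baseline before their tag degrades. Neighbors will be analyzed separately.

A reduction will count as support for iron dependence provided that GPX4 is still degraded under chelation. Because bipyridyl binds other metals, we will also require protection by 3–5 µM ferrostatin-1 given before light. Unilluminated bipyridyl wells will set the tolerable imaging window, and a degron-free construct will measure phototoxicity.

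Prior evidence is limited and inconsistent between laboratories. A secondary 100 µM deferoxamine arm will let the analyst check whether the chelators diverge here and whether spread needs extracellular iron.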